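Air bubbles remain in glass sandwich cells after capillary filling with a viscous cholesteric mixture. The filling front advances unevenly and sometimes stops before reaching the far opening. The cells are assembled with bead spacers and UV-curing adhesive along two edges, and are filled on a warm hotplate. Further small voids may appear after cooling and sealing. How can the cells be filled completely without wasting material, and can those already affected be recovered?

The likeliest cause is an uneven gap or patchy wetting, which lets the front close around air. Voids appearing later suggest thermal contraction or dissolved gas.

1. Check each empty cell's interference fringes, and reject those with many crowded or irregular ones. Use clean glass, sparse beads and even clamping, and cure the glue fully with both ends clear.
2. Degas the warm mixture briefly under gentle vacuum, stopping early if any component is volatile.
3. Heat both cell and mixture about 10 °C above the clearing point to reduce viscosity. Cover them so the top plate stays warm, and exclude UV if the mixture is reactive.
4. Feed one opening only, never letting it run dry. A 20 × 20 mm cell with a 10 µm gap holds 4 µL, so 5 to 6 µL is enough.
5. Cool at about 1 °C per minute with excess at both openings to feed the contraction, then seal at room temperature.

A front that stalls at the same place on reheating indicates a pinched gap or contamination, whereas one that resumes was too cold. If good cells still trap air, use vacuum filling with one opening sealed.

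Affected cells are often recoverable unless polymerised. Reopen both ends, reheat, add a drop at the inlet and gently press bubbles towards the outlet. Small remaining bubbles are tolerable outside the measurement area.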